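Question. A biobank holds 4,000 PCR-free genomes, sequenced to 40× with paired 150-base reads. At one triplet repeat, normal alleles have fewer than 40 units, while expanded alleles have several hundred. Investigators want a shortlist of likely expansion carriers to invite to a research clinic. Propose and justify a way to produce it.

Model answer. Loss of expanded alleles during amplification is not a concern, because the libraries were made without PCR.

The task does involve judging length from reads that may not cross the target. Such evidence loses precision as the target grows, which matters when an answer turns on a unit or two. At an Alu-embedded repeat, even longer normal alleles are often miscounted, probably for lack of spanning reads, and exact work requires independently checked long-read amplicons.

Here the investigators need only to separate tens of units from hundreds. A large expansion produces reads made entirely of repeat, with mates anchored nearby, and this signal needs no spanning read. A normal allele miscounted by several units still falls far below the expanded range. Screening of this sort is an established use of short reads. Run ExpansionHunter on the existing genomes and shortlist those whose estimates lie well beyond normal.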